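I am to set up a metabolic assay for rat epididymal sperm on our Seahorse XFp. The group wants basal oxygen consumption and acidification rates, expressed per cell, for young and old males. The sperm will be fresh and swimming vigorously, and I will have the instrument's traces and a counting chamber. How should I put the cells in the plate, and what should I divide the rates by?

First I need a pilot with the sperm simply suspended. My instinct is to stick swimmers down, but that may be wasted work. B6D2F1 mouse sperm give steady oxygen consumption and acidification unattached, at about 8 × 10⁶ per 200 µl well, and oxygen recovers fully between readings. Rat sperm remain an open question, so that load is only my starting point.

I'll run eight untreated cycles, each with two minutes of mixing, one of waiting and three of measuring, then inject rotenone and antimycin A at 1 µM each. Should oxygen recover incompletely, longer mixing or fewer cells would be the first things to try.

The sensor reads a temporary 2 µl chamber, so the whole load is the wrong denominator. I'll count 10 µl from each mixed well afterwards and calculate rate / (sperm per µl × 2 µl). That assumes even dispersion, so I must look for sediment before mixing. Unequal settling could pass for an age effect, even with steady traces.

If raw oxygen rebounds completely every cycle, rates are flat from cycle three and the inhibitors lower respiration, I'll run both age groups unattached.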